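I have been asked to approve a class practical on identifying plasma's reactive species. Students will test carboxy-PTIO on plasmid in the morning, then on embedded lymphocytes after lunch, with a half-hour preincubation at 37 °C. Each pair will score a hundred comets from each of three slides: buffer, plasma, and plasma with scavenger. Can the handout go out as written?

The afternoon borrows its confidence in the reagent from a morning with no cells in it. Something that guards isolated DNA can still injure living material, and the readout won't distinguish that injury from the one being studied. If the third slide is full of tails, students will write that nitric oxide matters for plasmid but not for cells, which those slides cannot establish.

Carboxy-PTIO on its own can bring lymphocytes to roughly 60% damage, with no further change after plasma. Laboratories' findings are mixed, since it seems benign in some other cells and assays, so I must try ours.

I'll hold the handout and rehearse the exact incubation without plasma, comparing scavenger, solvent, buffer and a positive control. If the scavenger adds damage, I'll seek a gentler concentration that still protects plasmid, or substitute another. Every pair will also get a fourth slide, with scavenger and no exposure.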